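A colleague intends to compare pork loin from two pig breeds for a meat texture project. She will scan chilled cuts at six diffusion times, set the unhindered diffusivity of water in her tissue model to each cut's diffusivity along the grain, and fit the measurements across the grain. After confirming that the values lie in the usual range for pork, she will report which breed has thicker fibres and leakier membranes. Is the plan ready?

The plan needs a test of its fixed diffusivity. In the random permeable barrier model, overstating free diffusivity (D0) makes fibres look thinner and leakier, and understating it makes them look thicker and tighter. The two breeds need not share the same error, so their order could change. Her range check cannot detect this, as randomly chosen plausible parameters also yield realistic values.

She should average radial diffusivity over each cut and fit D0, the time scale τ and the density parameter ζ together. Diameter is 2√(D0·τ)/ζ. Next she should find the average ratio of fitted D0 to axial diffusivity, using axial values averaged over times above 50 ms. The ratio of about 0.9 comes from healthy human legs on a single scanner and may not suit chilled meat. She should then repeat the fits with D0 at the axial value, at her ratio and lower still.

The leakiness claim should go, since permeability is poorly recovered and largely tracks D0 once τ is bounded. I would approve naming a thicker-fibred breed only if the free fits and all the refits agree.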